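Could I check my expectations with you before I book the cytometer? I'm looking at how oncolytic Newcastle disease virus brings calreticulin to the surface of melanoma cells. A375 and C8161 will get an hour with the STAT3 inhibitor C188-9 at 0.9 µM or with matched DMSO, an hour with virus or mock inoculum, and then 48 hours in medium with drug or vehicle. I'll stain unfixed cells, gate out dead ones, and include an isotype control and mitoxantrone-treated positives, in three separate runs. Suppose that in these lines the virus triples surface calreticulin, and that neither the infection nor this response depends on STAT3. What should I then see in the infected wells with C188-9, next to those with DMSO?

With STAT3 irrelevant to both infection and the calreticulin response, any difference would have to come from something else the drug does. The most plausible candidate is STAT1, which C188-9 can also inhibit. Weaker interferon signalling could let the virus spread further and change calreticulin exposure, which you might wrongly credit to STAT3. That would require substantial inhibition at 0.9 µM, though, and the drug's cellular effects generally need several micromolar. An off-target effect large enough to reshape a threefold response is unlikely at your dose.

I also considered whether 48 hours of drug could stress the cells, either exposing calreticulin directly or pushing the brightest infected cells out of your live gate. This would take appreciable toxicity, which is also unlikely at this concentration. Your drug-treated mock wells would reveal a raised baseline, and the dead-cell fractions you already collect would flag extra killing.

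You should therefore see essentially the same surface calreticulin in infected wells with C188-9 as with DMSO: about three times the matching mock level in both A375 and C8161, with a drug-to-vehicle ratio near one. The two mock groups should sit together at baseline, the isotype should stay low, and mitoxantrone should give a clear increase. Go ahead and book the cytometer. If you later want to use that unchanged response as evidence of STAT3 independence, you would also need to show that this modest dose lowers phospho-STAT3 in your cells.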